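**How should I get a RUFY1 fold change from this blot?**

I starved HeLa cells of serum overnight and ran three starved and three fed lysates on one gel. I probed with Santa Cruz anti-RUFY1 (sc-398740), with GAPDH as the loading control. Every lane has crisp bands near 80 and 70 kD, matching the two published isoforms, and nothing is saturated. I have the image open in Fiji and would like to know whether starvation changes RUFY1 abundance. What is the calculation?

**Best answer**

Measure only the 80 kD band, and call your result long-isoform RUFY1 (Rabip4′).

Adding the two looks reasonable because the short isoform, Rabip4, really does run near 70 kD. However, the lower band that sc-398740 gives in HeLa survives RUFY1 knockdown, so it should be treated as non-specific. Neither sharpness nor the right size establishes identity.

A constant contaminant inflates abundance and shrinks your effect. If it supplies a fraction f of the summed signal in fed cells, observed fold change = (1 − f) × true fold change + f. Were the bands equally bright in fed cells, a real tripling would read as a doubling.

1. Box the upper band in each lane and choose nearby empty membrane as background. Keep the lower band out of both boxes. If the bands touch, repeat with a longer gel run.
2. With pixel values set so that bands are bright on dark, calculate S = area × (band mean − background mean).
3. Measure GAPDH likewise and calculate S₈₀ / S_GAPDH for each lane.
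4. Divide each ratio by the mean ratio of the fed lanes on that blot. These are your fold changes.
5. Put the isoform's name on the axis. The long form predominates in HeLa, but a true total needs an antibody validated for both forms.
6. Check your setup by running control lysate beside a knockdown targeting all isoforms, using the same boxes. The value should drop steeply. If much remains, either depletion was incomplete or your box includes unrelated signal.

That last step is worthwhile because the evidence for this antibody is limited to knockdown blotting in HeLa. The cross-reacting protein is unidentified, and a little short isoform could lie under it. Repeat the check when you change lot or cell type.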